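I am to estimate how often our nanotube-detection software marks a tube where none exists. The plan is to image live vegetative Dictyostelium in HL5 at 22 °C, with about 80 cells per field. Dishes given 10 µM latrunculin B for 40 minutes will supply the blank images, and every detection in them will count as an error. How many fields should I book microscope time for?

Fixation artefacts would be the obvious concern, but these cells stay alive throughout.

What bothers me is that the blank is defined by a treatment, with nobody confirming that it is empty. Attacking one component of a structure needn't remove the structure, since something else may hold it up. More sampling then gives a more precise estimate of the wrong quantity.

Here the drug attacks F-actin, and in Dictyostelium the tubes actually become about 25 times commoner at this dose, possibly supported by microtubules. I would score correct detections as errors, and might retune the software until it ignored real tubes.

So the blank must change before I book anything. Latrunculin A won't help, as tubes form in 5 µM of that too. I'll use 50 µM cytochalasin D, which leaves none detectable even with latrunculin B present. I'll run vehicle, each drug and both, with matched DMSO, and inspect the z-stacks by eye. Latrunculin alone should show plenty of tubes, and both cytochalasin arms essentially none. Five fields would cover only 400 cells, so I'll book ten per arm on each of three days, and take the error rate from the cytochalasin-only images.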